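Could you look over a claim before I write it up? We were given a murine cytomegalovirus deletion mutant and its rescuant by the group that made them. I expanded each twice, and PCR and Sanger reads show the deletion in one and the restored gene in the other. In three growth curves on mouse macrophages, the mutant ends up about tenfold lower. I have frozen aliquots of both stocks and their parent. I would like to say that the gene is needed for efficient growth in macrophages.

First sequence the whole genomes of those aliquots. Your claim assumes that the pair match everywhere else, yet even stocks from an experienced group can have the right alleles and differ by a dozen or more protein-altering mutations. Your PCR misses these, and every replicate repeats their effects.

Align all three read sets to one reference. Confirm the deletion's boundaries, look for substitutions, indels, large deletions and foreign sequence, and note unresolved repeats. Record each variant's coding effect and frequency, which is supporting reads divided by total reads at that site.

Then compare the stocks with each other. Outside the repair, the rescuant should share essentially all of the mutant's near-fixed variants. If only the deletion separates them, attribute the defect to it, allowing for effects on neighbouring genes. A matching parent can also serve as the control. If neither matches, obtain a pair rebuilt from one clone and sequence that too.

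For now, report the tenfold difference, stating that only the target was verified and other mutations have not been excluded.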